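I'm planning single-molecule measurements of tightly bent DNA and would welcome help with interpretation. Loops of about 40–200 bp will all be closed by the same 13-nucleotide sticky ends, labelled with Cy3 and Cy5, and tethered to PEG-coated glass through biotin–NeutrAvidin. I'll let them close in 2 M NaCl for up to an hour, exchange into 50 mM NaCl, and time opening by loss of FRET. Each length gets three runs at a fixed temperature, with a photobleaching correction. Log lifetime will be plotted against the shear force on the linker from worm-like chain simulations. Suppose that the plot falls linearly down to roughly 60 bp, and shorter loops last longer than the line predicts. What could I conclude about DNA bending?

Let's follow one molecule. It sits in 2 M salt until a rare bend lets its ends anneal, and then the salt drops. Could it carry over a deformation from that wait? Its ion atmosphere, bends and transient kinks relax far faster than the seconds or longer over which we time opening, so we are observing a loop adjusted to 50 mM. We would lose fast openers if exchange took a sizeable fraction of their lifetime, but for exponential decay that reduces the count without changing the rate. We just need to fit from the end of exchange.

Now the linker feels weaker salt screening and a steady pull. Could its own kinetics produce the break? Every loop has the same linker in the same buffer, so salt sets a common baseline rate and force sensitivity. To mimic softening, that sensitivity would have to flatten just as we pass 60 bp. We estimate forces there of roughly several piconewtons, well below the tens usually needed to shear short duplexes rapidly. With a linear response already established over the longer loops, an abrupt change of opening mechanism is the less likely explanation.

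Our molecule also has nicks flanking the linker, where it can swivel or unstack. Those are present at every length, and the calculation should treat the joints as flexible. Additional fraying in the tightest loops could relieve some strain and shift the apparent threshold, so we shouldn't claim an exact length or a particular structural defect.

We can reasonably conclude that the worm-like chain describes these loops down to about 60 bp, and that shorter ones exert less force than it predicts. The DNA effectively softens at tight curvature, consistent with kinking or local melting. We can next compare kinkable and smoothly softening models against the lifetimes, remembering that the threshold applies to these sequences, this temperature and 50 mM NaCl.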